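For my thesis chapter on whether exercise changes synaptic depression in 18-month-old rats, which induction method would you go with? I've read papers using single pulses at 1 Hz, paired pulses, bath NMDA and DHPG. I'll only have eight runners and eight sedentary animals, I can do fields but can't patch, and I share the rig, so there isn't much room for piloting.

I'd use DHPG. It gives dependable depression in aged CA1, works well with fields and needs little tuning, which matters with eight rats per group. It tests group I mGluR LTD specifically, so frame the chapter that way.

Record at 30 to 32 °C and about half-maximal slope, with CA3 cut away to limit bursting. After 20 stable minutes, apply 100 µM (RS)-DHPG or 50 µM (S)-DHPG for 10 minutes, wash for an hour, and measure the last 10 minutes. Use one batch, in frozen single-use aliquots, and try it on a spare rat first.

If your hypothesis concerns NMDA receptors or the age-related susceptibility to LTD, choose 900 single pulses at 1 Hz instead, accepting a smaller effect that depends strongly on the calcium to magnesium ratio. This form can take hours after slicing to develop fully, especially in older rats, so start trains five to seven hours after dissection in both groups. That window isn't certain for your conditions, so check that LTD has levelled off by then. Paired pulses are better if you want stronger synaptic induction and can accept a mixed mechanism. I'd skip bath NMDA, as the dose needs piloting.

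Interleave the groups, record blind, and average two or three slices per rat, with the animal as your n. Expect to detect only fairly large differences. Keep the interval between the last run and dissection fixed, and collect input-output curves and paired-pulse ratios, so you have useful data even if LTD doesn't differ.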